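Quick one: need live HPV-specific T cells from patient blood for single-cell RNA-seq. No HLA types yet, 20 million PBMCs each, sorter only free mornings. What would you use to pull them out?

I'd use an activation-induced marker sort, which needs no HLA typing and runs overnight, ready for your morning slot.

Thaw the morning before, rest for 4 to 6 hours, then stimulate for 18 to 20 hours with overlapping 15-mers at 1 µg/mL per peptide. Use E6 and E7 from the patient's HPV type, adding E2 for broader coverage. Culture at 10 million cells/mL in RPMI with 5% human AB serum, keeping a million for matched DMSO and a few for a positive control. Add blocking anti-CD40 at 0.5 µg/mL 15 minutes before the peptides to preserve surface CD154, and leave out brefeldin and monensin.

Gate live CD3+ cells and exclude TCRγδ+ and MAIT (Vα7.2+CD161-high) cells, which IFN-γ from true responders can activate overnight. Sort CD8s that are CD137+CD69+ and CD4s that are CD154+CD69+ or OX40+CD137+ into chilled, serum-coated tubes. Expect perhaps hundreds to a few thousand cells per patient, so add hashtags during staining and pool patients, topping up with separately tagged marker-negative cells. Include TCR sequencing, since expanded clones help prioritise likely responders over bystanders.

The catch is that you'll sequence an activated transcriptome. If resting state matters, get HLA typing and use barcoded dextramers, or match your TCRs to an unstimulated aliquot, accepting that you'll miss rare clones. IFN-γ capture is an alternative if you only want cytokine producers.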